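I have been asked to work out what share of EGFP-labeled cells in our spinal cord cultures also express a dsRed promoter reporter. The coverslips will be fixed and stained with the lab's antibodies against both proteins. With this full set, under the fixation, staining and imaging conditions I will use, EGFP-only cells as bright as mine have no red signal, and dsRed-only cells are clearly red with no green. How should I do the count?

My first thought is whether a cell with both stains really has both proteins. That can fail. One combination of goat anti-EGFP and rabbit anti-RFP makes EGFP-only cells in fixed cortical cultures look double-positive, so an ordinary count reports co-expression that is not there. The dsRed cells stay red-only in that case, which means that clean red cells alone would not satisfy me.

What would satisfy me is EGFP-only cells that stay free of red after receiving all the antibodies, and our set gives exactly that. Those cells are as bright as mine, so I am not relying on a control too dim to reveal a problem. The conditions are the same, so the result applies to my coverslips. The dsRed-only cells are also detected cleanly. This combination separates the two reporters, and I have no reason to replace it or fall back on native fluorescence.

That leaves a routine job.

1. I will fix and stain by the lab protocol, keeping the same antibodies and dilutions.
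2. I will choose fields without looking at the red channel, so that I do not favor double-positive cells, and image them at the established settings.
3. I will set one threshold for each channel from the background in cells lacking that reporter, and hold both thresholds constant.
4. I will outline each green cell body and score whether it is also red, making sure that the signal belongs to that cell and not to a process crossing it.
5. For each coverslip, I will divide the number of double-positive cells by the total number of green cells, and then summarize across independent cultures.

Even a high percentage would be believable here, since EGFP alone does not give red signal with this stain. I will keep our antibodies, count the overlap and report it as co-expression.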